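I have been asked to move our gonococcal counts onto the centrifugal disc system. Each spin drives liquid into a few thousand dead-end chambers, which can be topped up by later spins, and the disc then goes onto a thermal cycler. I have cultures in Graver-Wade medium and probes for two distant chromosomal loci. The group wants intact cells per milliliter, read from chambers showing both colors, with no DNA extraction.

Where will the cells be when they first touch master mix? It can lyse gonococci, and in a shared tube their DNA would scatter, costing me cells. Pipetting faster would only shorten that exposure.

So I will spin in the cells first, in medium alone, partly filling the chambers at about 0.1 cells each. Concentrated mix goes second, to reach 1x, and oil immediately afterward. Any cell that bursts then leaves both loci in its own chamber. Before relying on this, I must check that the second spin washes nothing out.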